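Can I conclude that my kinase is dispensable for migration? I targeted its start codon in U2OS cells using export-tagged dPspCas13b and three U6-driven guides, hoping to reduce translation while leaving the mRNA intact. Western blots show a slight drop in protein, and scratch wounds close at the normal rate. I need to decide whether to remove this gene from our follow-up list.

Keep it listed, because you have barely depleted it. U6 guides are mostly nuclear, leaving cytoplasmic Cas13b short of guide despite its export tag. Express the same spacers as capped, exported RNAs: use the human U1 promoter, a +1 adenosine, the guide in place of the whole snRNA (no Sm site or stem-loop 4), then the native downstream region and 3′ box. Validate spacers with active enzyme. Blocking evidence comes mainly from reporters, so confirm substantial protein loss against a U1 non-targeting control before interpreting migration.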